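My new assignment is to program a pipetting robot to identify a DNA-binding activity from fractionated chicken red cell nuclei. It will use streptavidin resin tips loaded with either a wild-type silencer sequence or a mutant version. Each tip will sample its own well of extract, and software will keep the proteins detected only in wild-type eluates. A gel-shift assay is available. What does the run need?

The software rule bothers me most. Mutant tips could pick up a little factor, enough to get it rejected, and without filtering it could be lost among background proteins.

I can deplete the control by reusing the wells. After the first binding, a fresh mutant tip goes into the well that had a wild-type tip, and vice versa. Much of the factor will then be gone before the final control samples it. I'll bind in 0.15 M KCl with 15 µg/mL poly(dI-dC), step up the wash salt, and elute in 1 M KCl.

After subtraction I'll sort by spectral count and test the leaders separately and mixed, since binding might require a complex. Competition and supershift will check the identity.

I'm extrapolating from a fly factor on loose beads, and a second set of tips might buy me nothing. The first run will therefore be small, with equal resin volumes and all four eluates saved for gel shift and silver stain. The exchange stays in the program only if it lowers background or control activity and keeps most wild-type activity.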